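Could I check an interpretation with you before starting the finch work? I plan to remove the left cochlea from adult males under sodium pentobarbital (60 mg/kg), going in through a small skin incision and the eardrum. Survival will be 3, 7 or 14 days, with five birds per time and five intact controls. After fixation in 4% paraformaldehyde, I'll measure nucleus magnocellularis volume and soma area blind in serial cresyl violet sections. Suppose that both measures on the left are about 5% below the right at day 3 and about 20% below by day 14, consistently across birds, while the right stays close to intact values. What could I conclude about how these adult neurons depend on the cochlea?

My first thought is whether pentobarbital or the incision could shrink neurons independently of cochlear loss. The anaesthetic reaches both sides of the brain, so it should also make the right nucleus differ from intact controls, which it doesn't. The incision is unilateral, but I see no plausible route from a small skin wound to a progressive 20% shrinkage in this nucleus. Each nucleus magnocellularis receives its main excitatory input from the ipsilateral cochlea, which fits the asymmetry directly.

I also wonder whether the lost volume means lost neurons. A 20% fall in soma area implies roughly a 28% fall in soma volume, so shrinkage, along with loss of afferent terminals, could account for it without any cell death. Survival would need neuron counts.

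I would conclude that these adult neurons need an intact ipsilateral cochlea to maintain their normal size, with atrophy slight at day 3 and substantial by day 14. That leaves open whether they depend on electrical activity or other trophic support from the nerve, since removal can disrupt both.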